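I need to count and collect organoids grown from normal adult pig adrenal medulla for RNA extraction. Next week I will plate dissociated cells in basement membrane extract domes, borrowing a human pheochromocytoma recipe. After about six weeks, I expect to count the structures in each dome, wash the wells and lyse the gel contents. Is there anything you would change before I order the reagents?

Check the entire well before washing anything away. Human pheochromocytoma organoids can form beyond the dome from week two, while an internal cell network contracts into a separate dense cluster. If pig cells behave likewise, which is uncertain, your RNA would come mainly from that cluster. Take wall-to-wall 4× scans at plating and weekly, count organoids by location, and list clusters separately. Change medium gently, away from any growth. At collection, recover organoids from the medium and surrounding floor first, then dissolve the gel and lyse clusters as separate samples.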